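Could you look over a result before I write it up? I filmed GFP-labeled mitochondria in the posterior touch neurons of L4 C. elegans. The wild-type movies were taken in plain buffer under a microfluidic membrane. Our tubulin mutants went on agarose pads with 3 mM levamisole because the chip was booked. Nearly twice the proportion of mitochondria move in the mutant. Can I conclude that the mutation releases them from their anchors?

You can't yet, because levamisole alone can roughly double the moving fraction. Film both genotypes at L4 in the chip, without drug and at the same pressure. For each animal, divide moving mitochondria by total mitochondria, then compare genotypes using only these recordings. Analyze anterograde speed separately, since the drug tends to lower it and could make your mutant look both more mobile and slower. Evidence for this drug effect is limited, so also film wild type in the chip with 3 mM levamisole to see whether that reproduces your apparent phenotype.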